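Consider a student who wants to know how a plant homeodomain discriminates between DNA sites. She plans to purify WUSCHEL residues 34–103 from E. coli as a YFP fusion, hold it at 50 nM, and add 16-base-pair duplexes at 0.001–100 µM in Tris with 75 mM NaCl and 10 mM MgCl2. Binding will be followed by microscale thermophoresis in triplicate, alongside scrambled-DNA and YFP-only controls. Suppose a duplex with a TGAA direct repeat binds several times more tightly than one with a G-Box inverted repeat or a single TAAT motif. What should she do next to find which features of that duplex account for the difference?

Let's follow one homeodomain into the tube. It sits dilute in mild buffer, meets DNA, and probably equilibrates within seconds to minutes. While waiting, it could stick to the capillary or aggregate, but that would have to happen differently with each duplex to invent a preference, and it would usually show in the capillary scans and traces.

Then the laser warms it by a few degrees for some seconds. Is its partner still double-stranded? A typical 16-base-pair duplex in this salt and magnesium melts well above room temperature, so we expect so. With the scrambled-DNA and YFP-only controls behaving, we can take the preference as real.

Now we watch it land on the repeat. It finds two possible sites, particular flanking bases and perhaps a second homeodomain alongside. Two independent sites could give roughly a twofold apparent advantage over one. That could explain part of the gain over TAAT, but less readily the gain over the G-Box, which is also a repeat.

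So we would next dissect the TGAA duplex in the same assay, keeping its length constant. She should mutate each TGAA separately and then both, insert one to three bases between them, invert one, and swap flanks with the weaker duplexes. Single-base substitutions can then identify the important positions. If losing one site costs only about twofold and spacing hardly matters, we favour independent recognition. If losing either site or changing the geometry removes most of the advantage, we suspect cooperative binding or one composite site. Measuring stoichiometry by calorimetry or multi-angle light scattering, ideally without the weakly dimerising YFP, would separate those.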